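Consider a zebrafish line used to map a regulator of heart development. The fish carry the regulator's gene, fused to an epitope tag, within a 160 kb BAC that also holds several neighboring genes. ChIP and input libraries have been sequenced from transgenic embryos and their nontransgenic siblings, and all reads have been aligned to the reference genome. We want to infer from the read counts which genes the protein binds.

Exclude the BAC's whole source interval by default, and readmit peaks only on independent evidence. The reason follows from how the reads arise.

The reference contains the cloned sequence once, so native and transgenic reads align together, wherever the BAC integrated. With two native copies and k added copies, coverage scales by c = (2 + k)/2.

Let S and B be the ChIP and input coverage expected at normal copy number. If both scale, subtraction gives

cS − cB = c(S − B).

Two added copies therefore double every small background excess, while the genome-wide threshold stays fixed. The siblings have c = 1, so the same excess may go uncalled in them and escape removal. Every transgenic replicate shares the inflation. A tiny fraction of the genome can thus supply a sizable share of the calls, all reproducible.

The procedure follows:

1. Locate the interval from clone coordinates, aligned end sequences or the plateau in transgenic versus sibling input.
2. Count its peaks after applying controls. Uniform placement predicts N × L/G, for N total peaks, clone length L and mappable genome size G. Since real sites cluster, also count equally long flanking windows.
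3. Withhold all peaks inside, regardless of significance.
4. Derive the motif from those outside.
5. Readmit a peak only with support such as a strong match near a distinct summit, checking that random windows of equal size in the interval seldom match. Leave the rest unresolved, even at the regulator's own gene.
6. Confirm that no clone-bounded cluster remains and that withheld peaks are motif-poor. Then assign genes, test enrichment, and report the interval, exclusions and readmissions.

Because cS/cB = S/B, comparing ratios between genotypes is preferable in principle. However, that remedy and the copy-number explanation are untested, so inspect the interval anyway. Exclusion can lose real sites without motifs, and flagging may suffice if density and motif frequency were ordinary all along.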